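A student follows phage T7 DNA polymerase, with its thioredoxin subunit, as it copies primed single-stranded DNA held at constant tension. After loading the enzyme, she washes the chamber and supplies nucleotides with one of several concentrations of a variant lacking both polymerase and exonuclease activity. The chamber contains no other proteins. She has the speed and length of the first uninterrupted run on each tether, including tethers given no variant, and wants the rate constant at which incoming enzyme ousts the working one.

Begin with the two ways a run can end. The resident stops spontaneously at rate k₀, or a competitor at concentration c displaces it at rate k_ex·c. Independent rates add, so a run lasts 1/(k₀ + k_ex·c) on average. At speed v, its mean length is

L = v/(k₀ + k_ex·c).

A variant that occupies an already vacated primer adds no term, because that run has finished.

Before fitting, ask whether k₀ could vary with c. It can at a complete replication fork, where spare polymerases, even inactive ones, may bind and steady the helicase. That can conceal displacement or lengthen runs, and sorting it out takes a matched series with active enzyme. This chamber holds only polymerase and thioredoxin on a single-stranded template. With no helicase to steady, the ordinary competition analysis applies.

Rearranging gives

v/L = k₀ + k_ex·c.

She should estimate each L from an exponential fit that omits unresolved short runs, then plot v/L against c. The intercept is the spontaneous stopping rate, and the slope is the displacement constant she wants.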